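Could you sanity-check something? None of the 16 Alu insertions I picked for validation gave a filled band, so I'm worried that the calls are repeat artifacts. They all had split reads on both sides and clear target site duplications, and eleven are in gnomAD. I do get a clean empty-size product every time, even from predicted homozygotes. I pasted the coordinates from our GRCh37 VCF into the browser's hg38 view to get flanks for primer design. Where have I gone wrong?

You've mixed genome builds. GRCh37 coordinates usually point somewhere else in hg38, so your primers amplify unrelated sites and give the empty-size band in everyone. The calls themselves look sound.

Confirm this by running a few primer pairs through UCSC In-Silico PCR against hg19 and checking whether the products span your VCF positions. Then redesign from hg19, or use liftOver before taking hg38 flanks. Put primers in unique sequence about 100 to 200 bp either side, and expect the filled band to be about 300 bp larger.

Try two or three gnomAD sites first, using a predicted homozygote, heterozygote and non-carrier, with enough extension time for 1 kb. If a heterozygote's filled band is faint because the shorter allele outcompetes it, pair a flanking primer with an internal Alu primer.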